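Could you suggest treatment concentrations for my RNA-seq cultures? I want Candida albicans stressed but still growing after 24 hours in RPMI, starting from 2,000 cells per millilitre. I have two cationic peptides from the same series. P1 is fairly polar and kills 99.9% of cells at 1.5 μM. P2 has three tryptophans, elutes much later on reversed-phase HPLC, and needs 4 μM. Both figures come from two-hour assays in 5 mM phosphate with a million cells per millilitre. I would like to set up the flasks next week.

Plan on separate doses, with P2 probably below the 4 μM that kills in buffer.

The usual move is to multiply both figures by ten because salt weakens cationic peptides. However, hydrophobic, tryptophan-rich peptides can keep much of their activity in salt. Your flasks also start with 500 times fewer cells and run twelve times longer, and inhibiting growth is easier than killing 99.9%. P2 could therefore stop growth at about 4 μM, and 40 μM could leave you nothing to extract. P1 may lose so much activity that it needs around thirty times its buffer figure.

1. Repeat the killing assay in phosphate-buffered saline. Retained killing is better evidence of salt tolerance than composition. Helicity that rises with salt in circular dichroism would support it.
2. Run twofold dilutions of each peptide from 0.4 to 100 μM in RPMI, with 2,000 cells per millilitre for 24 hours. Read XTT reduction and find the IC90, the concentration that lowers the blank-corrected signal by 90%.
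3. Start each peptide at one quarter to one half of its own IC90. Go lower if the curve suggests too little biomass.
4. If you cannot fit in the pilot, try P2 at one quarter to one half of its buffer value, or 1 to 2 μM. Try P1 at 8 to 15 times its value, or about 12 to 23 μM.
5. Incubate a dilution plate beside the flasks. Before extracting RNA, confirm that treated cells grew substantially, though less than controls, and that most exclude a membrane dye such as propidium iodide.

The fallback doses are extrapolated from very few peptides, the link to tryptophan is correlational, and these fractions have not been validated for transcriptomics, so keep step 5. Titrate again if you move to dense cultures, biofilms or plasma.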